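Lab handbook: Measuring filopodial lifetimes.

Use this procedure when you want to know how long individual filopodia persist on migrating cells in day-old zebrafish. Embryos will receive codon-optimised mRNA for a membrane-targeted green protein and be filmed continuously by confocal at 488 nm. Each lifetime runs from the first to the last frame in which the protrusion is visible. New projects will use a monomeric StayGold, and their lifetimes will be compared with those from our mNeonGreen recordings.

People usually lower the laser on adopting StayGold, which loses signal and can make faint filopodia seem short-lived.

1. Choose mStayGold, because it about equals mNeonGreen in brightness. StayGold-E138D gives roughly half, and mBaoJin is also dimmer. All three bleach more slowly at equal power.

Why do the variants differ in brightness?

The cause is unknown. They may behave differently in tissue, or the dimmer constructs may produce less protein. The steps below apply in either case.

2. Match tags and codon optimisation, and co-inject each green construct, including mNeonGreen, with membrane mScarlet3 at 40 pg per mRNA. Red accounts for injection volume.
3. Image identically, subtract laser-off backgrounds, and average green divided by red within each embryo, so that constructs can be compared.
4. If you must use E138D, double the power to recover comparable images. Monitor the embryos, because that dose is not known to be harmless.
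5. Compare fading at matched initial signal, because fading also shortens apparent lifetimes.
6. When mStayGold's ratio matches the standard, keep the mNeonGreen power and begin scoring.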